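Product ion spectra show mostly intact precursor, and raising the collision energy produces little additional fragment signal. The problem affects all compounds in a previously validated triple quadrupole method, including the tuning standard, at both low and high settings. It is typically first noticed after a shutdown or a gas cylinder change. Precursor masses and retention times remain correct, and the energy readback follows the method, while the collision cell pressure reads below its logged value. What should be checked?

Check the collision gas supply first. Low cell pressure with a correct energy readback means the ions are being accelerated but meeting too little gas to fragment.

Work from the cylinder towards the instrument:

- Confirm that the cylinder contains the specified gas (argon or nitrogen, depending on the instrument), has pressure, and that every valve is open. Set the regulator to the manufacturer's value, since a gauge can show trapped pressure even with the cylinder closed.
- Make sure collision gas is enabled at the validated setting in both the tune page and the method, as it may stay off after a restart.
- Check disturbed fittings with an electronic leak detector or a pressure decay test, and look for kinked tubing. Remake any leaking connection.
- Purge the line according to the manual if it was opened, because trapped air can make fragmentation unstable.

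The quickest test is to change the gas setting while infusing the tuning standard. Cell pressure and fragmentation should respond together. If neither does despite correct inlet pressure, request service for a possible stuck valve, failed flow controller or blocked restrictor.

Once pressure returns to its logged value, restore the validated energies and confirm ion ratios with a QC sample. Avoid retuning beforehand, which would save settings that compensate for the fault.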